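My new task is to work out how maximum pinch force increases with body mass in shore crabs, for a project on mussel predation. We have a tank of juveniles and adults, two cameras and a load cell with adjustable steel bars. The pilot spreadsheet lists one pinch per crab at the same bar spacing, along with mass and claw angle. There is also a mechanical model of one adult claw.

I can't correct everyone with that adult model. The strongest opening angle might move as crabs grow, so wide-open juveniles could already be near peak, and boosting them could send my exponent the wrong way. I don't know whether crabs show this, so I'll test it.

I need several bar spacings and claw anatomy for each size class. I'll fit each class's optimum, regress it on mass, and pool only if justified. Then I'll divide each geometrically standardised force by the fraction of peak its own curve predicts, and refit against mass on log axes.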